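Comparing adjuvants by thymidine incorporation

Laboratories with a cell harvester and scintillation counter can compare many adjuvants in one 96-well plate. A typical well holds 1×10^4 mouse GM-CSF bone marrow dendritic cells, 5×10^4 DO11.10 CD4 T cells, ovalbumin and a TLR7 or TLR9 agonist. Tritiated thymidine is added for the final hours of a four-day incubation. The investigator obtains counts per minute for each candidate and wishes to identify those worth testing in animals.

Sorting candidates by counts confuses activation with inhibition. Agonist-treated dendritic cells secrete nitric oxide and prostaglandin E2, which can drive DNA synthesis below the antigen-only level. Because the prostaglandin remains suppressive when nitric oxide is removed, a nitric oxide synthase inhibitor must be paired with a cyclooxygenase inhibitor.

Prepare four matching blocks at the outset, containing solvent, 40 μM L-NMMA, 10 μM indomethacin, or both compounds. Within each block, divide counts for agonist plus antigen by counts for antigen alone. A shared denominator would exaggerate rescue, as the inhibitors also increase baseline proliferation.

Use a nonradioactive duplicate plate to measure nitrite, prostaglandin E2 and CD4 death, including wells without antigen. Thymidine uptake cannot distinguish arrest from killing.

Read the doubly inhibited index as stimulation with suppression relieved, and the solvent block as evidence of suppression. The highest rescued index need not identify the best adjuvant. Candidates that suppress less and induce less of both mediators may perform better in vivo. This relationship is not well established, so verify the shortlist in mice about eleven days after immunisation.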